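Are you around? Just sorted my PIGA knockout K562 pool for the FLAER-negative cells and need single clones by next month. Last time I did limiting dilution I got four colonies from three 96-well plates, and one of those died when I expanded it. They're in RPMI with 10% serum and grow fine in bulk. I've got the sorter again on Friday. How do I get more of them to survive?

Use Friday's sort to put single cells straight into conditioned medium. K562 usually clones well, even without PIGA, so last time's yield suggests a dilution error or poor conditions at low density.

1. Split the pool now so it is in log phase on Friday, and test for mycoplasma.
2. Collect medium from parental K562 at about 0.5 to 0.8 million cells/ml. Spin it, filter at 0.22 µm and mix 1:1 with fresh RPMI, bringing serum to 20% with antibiotics but no selection drug.
3. Prepare four or five round-bottom plates with 150 µl per well, filling the outer wells with PBS to limit evaporation.
4. Sort live, FLAER-negative singlets in single-cell mode with a 100 µm nozzle. Check alignment on a plate lid first, and put 100 cells in one well as a growth control.
5. Return plates to the incubator promptly, leave them for a week, then add 50 µl of medium. Expect colonies by days 10 to 14.
6. Expand through 48-well and 24-well plates, keeping cells above roughly 100,000/ml, since overdilution can kill young clones. Freeze early, then confirm by FLAER and sequencing.

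As insurance, freeze some pool and plate two limiting dilution plates at 0.5 cells per well in the same medium. If both methods fail, try methylcellulose.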